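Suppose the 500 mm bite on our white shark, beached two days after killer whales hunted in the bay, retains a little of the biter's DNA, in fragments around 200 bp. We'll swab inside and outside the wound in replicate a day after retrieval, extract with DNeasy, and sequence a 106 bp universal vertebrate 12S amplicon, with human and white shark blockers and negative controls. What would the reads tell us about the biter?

Let's start with what makes a read: any vertebrate template spanning our primer sites. A 106 bp target, even with primers added, fits within 200 bp fragments, so a useful share of the biter's DNA should amplify. Shark DNA will vastly outnumber it, but the blocker only needs to reduce that excess enough for deep sequencing to find the remainder.

Now suppose killer whales never bit this shark. Could their DNA arrive in seawater? It could, but a swab holds a fraction of a millilitre, whereas detecting cetaceans in water usually takes litres, even shortly after they pass. After two days of dilution and decay, that background should be tiny. We would expect sporadic reads on both skin and wound, so repeated detection confined to the wound would be hard to explain that way.

Scavengers are a more plausible source, because they touch the tissue directly. We may therefore see fish or other sharks, and reads alone cannot order their visits. Small scavengers cannot account for a 500 mm bite, however, so we can compare candidates with the wound's size and tooth marks.

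We should recover the biter as a minority of reads among residual shark and other marine DNA, perhaps not in every swab. If it was a killer whale, we expect its sequence in replicate wound swabs, with little or none outside and clean blanks. Provided it separates from local dolphins in the reference alignment, that is good evidence of the biting species. It won't identify an individual or prove that the bite was fatal.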